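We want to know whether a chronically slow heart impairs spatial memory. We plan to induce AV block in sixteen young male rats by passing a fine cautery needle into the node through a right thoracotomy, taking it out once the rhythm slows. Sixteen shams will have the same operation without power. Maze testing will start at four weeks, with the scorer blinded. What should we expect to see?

You may have too few blocked rats to see anything. Your procedure involves retrieving a probe from flesh that has coagulated around it. Flesh grips hot metal much as meat grips a dry pan, and pulling can break the tissue before it breaks the bond.

Here that means torn myocardium and potentially fatal bleeding, typically within an hour. Your shams' needles will stay cold, so the losses should fall mainly on the treated group. You could end up comparing most of the shams with a few unusual survivors, some conducting normally again, and wrongly decide that bradycardia leaves memory intact.

I can't predict the maze result, but you can improve your chance of getting one by leaving the heart unpierced. Current applied at the surface is enough for lasting block. Use a blunt, well-polished wire about 0.8 mm in diameter, resting between the aortic fat pad and the aorta itself. At 2 mm, a tip usually meets that vessel and the rat bleeds out. Apply 25 W for 3 seconds, and give shams the same contact unpowered. Not every lab finds needles so dangerous, so confirm in a preliminary group that this gives you living rats with block at four weeks.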